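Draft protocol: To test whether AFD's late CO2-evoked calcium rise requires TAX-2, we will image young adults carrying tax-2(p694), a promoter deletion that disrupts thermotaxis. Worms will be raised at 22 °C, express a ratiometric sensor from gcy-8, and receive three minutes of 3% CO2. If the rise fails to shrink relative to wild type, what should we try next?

Comments: The protocol disables the gene's controls while leaving its product possible. Systems assumed silent on such grounds can stay usefully active. A plasmid built for T7 polymerase, for instance, can make protein in bacteria lacking that enzyme, possibly because the host's polymerase reads it.

If p694 likewise falls short of silence, you would wrongly dismiss TAX-2 and chase other channels. Indeed, the late rise is enhanced in p694 but absent in the null tax-2(ot25). Residual expression is only one candidate explanation, and the cause remains open. Change the allele before changing the hypothesis:

1. Cross the same sensor into ot25. Keep and genotype dim animals, because the null lowers gcy-8 activity.
2. Image 10–20 animals of each allele, lengthening exposures for the null and matching wild-type settings to each.
3. Score dip, late rise and removal spike separately, as neither allele abolishes the whole response. For the rise, compare the pulse's last 30 seconds with the 30 seconds before onset.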